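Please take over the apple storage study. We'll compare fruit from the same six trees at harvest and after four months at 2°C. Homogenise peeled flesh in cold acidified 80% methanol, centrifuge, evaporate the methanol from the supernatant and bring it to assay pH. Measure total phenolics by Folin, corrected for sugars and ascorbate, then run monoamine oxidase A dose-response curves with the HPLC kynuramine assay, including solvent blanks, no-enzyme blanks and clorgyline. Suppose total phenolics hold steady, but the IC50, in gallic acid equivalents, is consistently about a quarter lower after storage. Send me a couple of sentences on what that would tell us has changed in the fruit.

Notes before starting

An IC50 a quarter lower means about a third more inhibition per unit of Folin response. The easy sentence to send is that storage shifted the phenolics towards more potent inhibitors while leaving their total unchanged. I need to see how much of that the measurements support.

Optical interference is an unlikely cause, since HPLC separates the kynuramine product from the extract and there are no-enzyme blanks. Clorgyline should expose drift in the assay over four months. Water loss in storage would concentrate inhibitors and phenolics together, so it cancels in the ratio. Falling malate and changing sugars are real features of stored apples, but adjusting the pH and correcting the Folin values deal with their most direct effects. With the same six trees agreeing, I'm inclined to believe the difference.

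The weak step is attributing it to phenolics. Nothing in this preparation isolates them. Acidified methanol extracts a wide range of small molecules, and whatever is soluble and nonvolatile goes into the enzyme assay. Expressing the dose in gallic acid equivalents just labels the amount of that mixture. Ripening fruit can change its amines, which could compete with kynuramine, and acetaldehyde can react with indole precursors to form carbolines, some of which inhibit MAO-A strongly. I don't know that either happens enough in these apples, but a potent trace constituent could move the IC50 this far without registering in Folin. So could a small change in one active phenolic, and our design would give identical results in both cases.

There is also the question of larger molecules. It is easy to treat a methanol supernatant as deproteinised, but precipitation needn't be complete, particularly once juicy tissue has diluted the solvent, and we never measure protein. An inhibitory protein that rose during storage could lower the IC50 while barely moving the phenolic total.

Whether apples contain one that survives this treatment is a matter of experimental results, which no argument from the protocol could supply. Thaumatin-like protein can come through in amounts that give a clear Coomassie band near 33 kDa, and the separated protein fraction inhibits MAO-A. Support for this is still slim, and I can't say that it increases in our fruit, but ignoring it risks giving the phenolics credit for its activity.

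I'll send these two sentences. After storage, the flesh would yield roughly a third more MAO-A inhibition per unit of total phenolics, but we couldn't say what changed, since this extract can contain inhibitory thaumatin-like protein alongside phenolics and other metabolites. I would run harvest and stored extracts on a reducing gel, then separate them by size and compare the activities of their protein and phenolic fractions before naming a cause.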